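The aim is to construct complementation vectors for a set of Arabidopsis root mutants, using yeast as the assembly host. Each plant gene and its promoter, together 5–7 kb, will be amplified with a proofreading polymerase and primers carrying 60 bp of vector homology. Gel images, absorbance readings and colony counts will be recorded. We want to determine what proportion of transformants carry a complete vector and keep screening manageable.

Correct band size will not qualify an amplicon, because overlaps can be incomplete without a visible shift, and empty vectors still yield colonies. Every purified fragment will therefore be diluted and retested by PCR using untailed, roughly 20-base primers at its exact termini. A template-free reaction and, where available, a finished vector will serve as controls. Failure in a working assay will trigger fresh amplification with another polymerase and a repeat test. Intact ends will take priority over maximum fidelity, and retained clones will be sequenced. The benefit is unproven for plant inserts, so we will track the proportion of colonies with every junction.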